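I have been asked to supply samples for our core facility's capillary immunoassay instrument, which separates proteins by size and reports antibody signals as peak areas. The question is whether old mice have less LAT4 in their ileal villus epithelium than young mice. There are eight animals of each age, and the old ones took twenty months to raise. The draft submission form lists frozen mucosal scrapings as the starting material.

A capillary needs full-length LAT4 just as a Western blot does, so I am changing the starting material. Scraping probably exposes broken cells to digestive proteases and mucus, and a peak diminished by degradation could look like an effect of age.

The essential job is to clean the ileum and lift off its villi intact. Working at 0–4°C with protease and phosphatase inhibitors, I will slit it, wipe it gently with a coverslip, and cut 1–2 cm lengths. These get shaken three times, for 10 seconds each, in fresh 20 mL portions of calcium- and magnesium-free PBS. Next comes half an hour of slow rotation in PBS plus 2 mM EDTA. I will replace that with plain PBS, collect what five gentle inversions release, and repeat with 15 vigorous ones. The villi get pelleted at around 400 × g for five minutes and washed before sonication and membrane isolation.

The support for this comes from limited blotting experience. Before touching the old animals, I will check a spare mouse for fragment peaks, ideally alongside knockout tissue.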